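A pharmacologist handed an inhibitor and its inactive twin would expect the twin to be the gentler of the two. Yet in some leukaemia lines the control compound PIR3.5 kills more cells than the inhibitor IPA-3, and nobody knows why. Treat that as background, and any specific killing is buried.

A biochemist would be just as trusting of plain buffer when testing whether a protein bursts red cells. But washed cells can lyse in buffer, while proteins protect them, probably by coating membranes and plastic. The blank is then too high, and real activity gets subtracted away.

The mechanisms differ, but both controls produce the outcome that they were supposed to lack.

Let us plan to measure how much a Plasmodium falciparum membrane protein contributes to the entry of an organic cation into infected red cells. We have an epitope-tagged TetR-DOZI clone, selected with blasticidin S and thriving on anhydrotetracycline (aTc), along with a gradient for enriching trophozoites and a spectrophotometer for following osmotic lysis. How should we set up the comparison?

The obvious baseline, our clone on aTc, is another treated sample presumed harmless, like the twin compound or the buffer. For them the unwanted outcome was dead cells, and for us it is lost permeability. If some is gone before withdrawal, we'll underestimate the protein's contribution and may miss it entirely.

Thriving parasites can indeed be impaired on aTc. Incomplete rescue is the probable explanation, though it is unproven and tags may contribute. So build the experiment around the unmodified parent. Allow about four weeks without blasticidin, since that selection can suppress permeability. Then assay parent and clone, with and without aTc, at matched stages, and convert each lysis half-time to its reciprocal. Compare each clone arm with the parent before comparing them with each other. If both are equally reduced, say that the line is defective and further depletion changed nothing detectable. You haven't shown that the parasite can transport normally with less protein.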